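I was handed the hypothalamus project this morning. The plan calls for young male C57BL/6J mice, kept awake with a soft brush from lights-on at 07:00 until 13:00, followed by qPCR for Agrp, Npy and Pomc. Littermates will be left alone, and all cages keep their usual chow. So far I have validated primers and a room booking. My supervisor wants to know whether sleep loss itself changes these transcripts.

These genes respond to energy status, and I cannot assume that available chow keeps it equal. Such a morning can cost a mouse roughly 5% of its weight. Feeding might be unchanged or more than doubled. Since this varies between labs, I need a pilot here.

I'll weigh each animal at 13:00 on two baseline days and after treatment, calculating change from its own mean. I'll also measure chow eaten, allowing for crumbs.

Suppose they eat extra. Then I'll match intake or empty both groups' hoppers, remembering that a mouse can eat more and still run a deficit.

Suppose they get lighter. Pair-feeding would only equalise food, so I'll need a third group, fasted from 07:00 to 13:00 and free to sleep. I'll tune that restriction to the same weight loss, record their sleep, and dissect without refeeding. A supplemented deprived group with diet-matched sleepers would help too, provided its weight holds. Neither weight matching nor supplementation is validated yet.

If fasting reproduces an Agrp rise, I'll report it as possibly metabolic. I'll measure corticosterone too, since handling stress remains uncontrolled.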